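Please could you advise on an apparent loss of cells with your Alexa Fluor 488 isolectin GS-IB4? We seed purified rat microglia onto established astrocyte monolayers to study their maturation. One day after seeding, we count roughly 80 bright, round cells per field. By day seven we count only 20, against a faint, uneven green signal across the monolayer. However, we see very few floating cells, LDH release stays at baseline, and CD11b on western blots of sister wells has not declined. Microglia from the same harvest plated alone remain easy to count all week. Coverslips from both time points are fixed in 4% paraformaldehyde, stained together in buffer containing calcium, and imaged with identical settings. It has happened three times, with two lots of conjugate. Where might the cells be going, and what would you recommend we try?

The microglia are most likely still there but have become hard to see. On astrocytes they tend to ramify, and IB4 labeling often weakens as they mature. That weaker signal, spread over thin processes, disappears into the monolayer background, leaving only the remaining round cells countable. This fits your stable CD11b and LDH, and the monocultures and two lots argue against faulty conjugate.

They may also have moved within or beneath the astrocyte layer, where they are out of focus and less accessible to lectin. True loss is less likely, although engulfed cells would release little LDH.

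To settle it, permeabilize coverslips from both days with 0.1 to 0.2% Triton X-100 for ten minutes, block, and stain overnight at 4°C for Iba1, typically at 1:500 to 1:1,000. Use a far-red secondary alongside IB4 and DAPI, and collect confocal stacks at 1 µm steps through the whole monolayer. Branched Iba1-positive cells with little IB4 would confirm the explanation, and their depth will show whether they have burrowed. Include astrocyte-only coverslips to assess background and resident microglia.

For routine counts, use Iba1-positive cell bodies containing a nucleus, or nuclear PU.1 if processes overlap. More lectin would probably just raise the background. If those counts also fall, check days two to four for cleaved caspase-3. Otherwise, ramification could become a useful readout of the maturation you are studying.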